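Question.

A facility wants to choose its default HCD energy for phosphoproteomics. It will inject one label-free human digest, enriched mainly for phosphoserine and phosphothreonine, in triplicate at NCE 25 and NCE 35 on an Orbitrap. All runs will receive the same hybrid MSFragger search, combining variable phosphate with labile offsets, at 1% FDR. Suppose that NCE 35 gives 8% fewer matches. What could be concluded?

Model answer. The setting under test changes the form of the evidence, while the method of interpreting it stays fixed. Identical analysis can then handicap one condition. In particular, allowing for forms that have mostly vanished contributes little signal, and probably stiffens the score cutoff by admitting more chance matches.

Intact-phosphate candidates are useful at NCE 25, where hybrid and fully labile searches perform about equally. At NCE 35 most phosphate is lost, and hybrid searching falls behind. The comparison is therefore biased against the higher energy. It shows only that NCE 25 does better with this search, and the facility could end up rejecting the more productive setting.

Around NCE 35, treating phosphate solely as labile offsets gives roughly 15% more label-free matches than hybrid. Margins vary, but that could reverse an 8% deficit. The facility should remove variable phosphate and search offsets of 0, 79.96633, 159.93266 and 239.89899 on S, T and Y, so that multiply phosphorylated peptides are included. It should enable delta mass localization, use a −18.01056 fragment remainder and retain neutral loss removal. It should then compare each energy under its best search, keeping 1% FDR and a three-phosphate limit, and counting unique peptides and confidently localized sites as well as spectra.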